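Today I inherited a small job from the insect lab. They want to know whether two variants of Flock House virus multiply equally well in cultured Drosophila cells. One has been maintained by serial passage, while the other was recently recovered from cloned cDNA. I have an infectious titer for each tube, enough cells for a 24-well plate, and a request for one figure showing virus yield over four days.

Most people would infect at an MOI of 0.01 and compare the two curves. But passaging can build up defective interfering particles that titration misses, and even at 0.01 enough cells may receive them to make a healthy variant look weak.

So I will run both variants at 0.001, 0.01 and 0.1 in triplicate, which takes 18 wells, and I am committing now to 0.001 as the main comparison. At 500,000 counted cells per well, I need 500, 5,000 and 50,000 infectious units. Should any low-dose well stay uninfected, I will triple that dose for both.

I will test log titers for a variant-by-dose interaction, with well as a random effect. A lag at all doses before the plateau would point to the variant. Matching growth at 0.001 with flattened curves above it would point to the tube, and I would then check genomes per infectious unit and rerun the outer doses with an independent preparation.

Support for 0.001 is slim and borrowed from another virus, so my figure will show all three doses.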